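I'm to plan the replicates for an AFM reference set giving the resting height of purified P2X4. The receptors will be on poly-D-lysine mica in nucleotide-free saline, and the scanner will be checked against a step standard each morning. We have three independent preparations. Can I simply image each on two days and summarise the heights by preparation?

Calibration drift between days would be the usual worry, but the morning standard covers it.

Replication won't remove a bias common to every sample, though, and all of these are firmly anchored. Anchoring can distort a result when the molecule has to rearrange or receive a ligand. With P2X4, polylysine appears to stretch a response of seconds into minutes and to raise the ATP needed to 1 mM. For a time course, I'd use KCl-treated bare mica and average the moving particles frame by frame.

But these are static images of resting receptors. There is no ATP to sequester and no transition to delay, and this is the job that polylysine suits. I'll keep the coating, image each preparation on two days, and report the mean and spread of the three preparation means as apparent heights on this surface, since adsorbed receptors may lean or bend.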